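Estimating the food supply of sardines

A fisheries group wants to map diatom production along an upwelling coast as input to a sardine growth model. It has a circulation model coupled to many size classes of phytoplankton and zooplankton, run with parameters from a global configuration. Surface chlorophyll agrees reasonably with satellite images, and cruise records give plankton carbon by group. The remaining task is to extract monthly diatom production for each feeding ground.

Before extracting production, inspect how grazing shuts down when food is scarce. If every grazer leaves the same refuge, tiny phytoplankton can dominate even the coast, probably because the best nutrient competitors are overprotected. Chlorophyll may look right while the sardine model receives far too few diatoms.

Give each grazer a feeding threshold that rises with its volume V in µm³: T = a·V^0.27 mmol C/m³, starting at a = 0.012. Small grazers can then crop small cells while diatoms accumulate. Sum each grazer's preference-weighted prey biomass as F, and take X = max(F − T, 0). Specific ingestion, divided among the prey, is gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation constant k and Λ = 1 m³/mmol C.

Repeat with a = 0.025 and with a shared threshold, changing nothing else. The scaling rests on limited modeling evidence, so judge the runs against observed cross-shelf group biomass, seasonal succession and the zooplankton-to-phytoplankton carbon ratio. Map production only from a run that passes these checks.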